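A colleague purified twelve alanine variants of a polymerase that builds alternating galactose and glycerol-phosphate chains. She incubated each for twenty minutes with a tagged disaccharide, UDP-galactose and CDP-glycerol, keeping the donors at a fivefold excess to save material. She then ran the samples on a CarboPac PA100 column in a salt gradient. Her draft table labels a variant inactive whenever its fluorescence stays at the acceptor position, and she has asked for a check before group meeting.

These traces cannot support the inactive labels. On short chains, the retention gained from glycerol-phosphate can be cancelled by the retention lost to galactose. Products carrying five or more new repeats may sit under the acceptor peak, and her donor supply favors exactly those lengths. Flattening the gradient may not uncover them.

She should score the variants by electrophoresis:

1. Repeat the reactions with 25–50 nM enzyme, 50–250 µM acceptor and 5 mM of each donor, alongside wild-type, no-enzyme, no-acceptor and single-donor controls.
2. Verify that known short products separate from the acceptor on a 25% polyacrylamide gel.
3. Load quenched samples, mixed 1:1 with 2 M sucrose, beside unreacted acceptor.
4. Record fluorescence before Alcian blue and silver staining, which can miss the shortest chains.
5. Call a variant active if its ladder or smear requires acceptor and differs from both the acceptor and single-transfer bands.

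Doubtful variants can go overnight with a hundredfold donor excess, after which the column can reveal any long, late-eluting polymer.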